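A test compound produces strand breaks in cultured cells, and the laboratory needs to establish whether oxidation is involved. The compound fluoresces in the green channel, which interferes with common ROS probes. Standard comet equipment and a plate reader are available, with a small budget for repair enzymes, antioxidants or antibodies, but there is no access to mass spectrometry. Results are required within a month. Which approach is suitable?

Use the enzyme-modified comet assay with Fpg, backed by antioxidant rescue. Test three concentrations giving above about 75% viability, with a short exposure of one to three hours. After lysis, incubate paired gels with titrated Fpg or buffer for 30 minutes at 37 °C. Extra tail DNA with enzyme suggests oxidised purines. Include potassium bromate as a positive control, and keep direct breaks modest to leave room for an increase.

Fpg also detects some alkylation damage, so confirm positives with the more specific hOGG1. Then test whether N-acetylcysteine (1 to 5 mM) or catalase reduces the breaks, remembering that N-acetylcysteine can also trap electrophiles. Some scavengers can damage DNA themselves and hide rescue. This varies between systems, so run each alone on your cells, and dilute or replace any that raises the baseline. Enzyme-sensitive sites plus rescue make a good case.

Lysis usually washes the compound out, but check an unstained slide and use a red DNA stain.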